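A microbiologist who spins ribosomes from drug-treated bacteria through a sucrose gradient naturally takes an extra peak for half-built ribosomes. Yet long, cold exposure to vancomycin, which attacks the cell wall, can yield a particle that settles in the same place, possibly because cells burst. A position on one axis can have several occupants, and the familiar one tends to get the credit. We ask our EEG users to bear this in mind with requests like the following.

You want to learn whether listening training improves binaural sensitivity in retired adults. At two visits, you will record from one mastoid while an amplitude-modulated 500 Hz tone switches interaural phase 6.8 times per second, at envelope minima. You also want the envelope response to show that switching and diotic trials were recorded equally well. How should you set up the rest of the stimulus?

Here too, a signal will be identified by position alone, so anything sharing that position will be counted with it. Your spectrum is the gradient, and the uninvited particle is a harmonic of the switching response. Switching at envelope minima guarantees that one harmonic falls on the modulation rate, and longer epochs cannot separate them.

Since waves can add or cancel, the direction has to come from experience. Near 40 Hz, expect a modestly larger envelope response with switching, even though isolated phase changes can suppress it. The harmonic is a plausible but unproven cause. You could end up condemning perfectly good diotic trials.

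We recommend modulating at 81.6 Hz, where the harmonics have died away enough to make the comparison safer. Interleave diotic trials with equally large phase jumps, identical in both ears. Use 5-second epochs, which hold whole switching cycles, and average complex spectra before taking magnitudes. In your pilot, confirm that switching adds no appreciable peaks at 74.8 or 88.4 Hz.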